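In human cortex stored in formalin for five years or more, NeuN staining depends on which antibody you use. With citrate retrieval and a 1:5,000 dilution, the rabbit monoclonal Abcam ab177487 stains neurons strongly after one year of fixation but shows almost none from five years onward. The mouse monoclonal Abcam ab104224 still shows abundant neurons at twenty years. Trusting a monoclonal because it works in more recent tissue can therefore make a staining failure look like neuronal loss.

One untested explanation is that formalin cross-links hide one antibody's binding site more than the other's. Permanent damage to the protein is also possible.

For cortex fixed for five to twenty years, use ab104224. Heat sections in tubes of 10 mM sodium citrate with 0.05% Tween 20, pH 6.0, in boiling water for 20 minutes, then cool on ice. Incubate with the antibody at 1:5,000 for 18 hours at room temperature. Detect with biotinylated anti-mouse IgG and avidin-biotin complex, then develop in glucose oxidase-nickel-DAB for 10 minutes. Expect some fading in longer-fixed tissue.

Results differ between labs, so check your own archive. Stain adjacent sections from your longest-fixed blocks with ab104224 and your usual antibody. Include briefly fixed tissue and no-primary controls. If your usual antibody shows abundant neurons at both extremes, and no fewer than ab104224, keep it. If ab104224 shows more, switch. If both fail only in old tissue, try other antibodies, dilutions or retrieval. If briefly fixed tissue is also blank, troubleshoot your reagents. This detects failure without identifying its cause or excluding partial fading.

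Even with a working antibody, match groups for fixation duration before comparing intensities or counts. No single correction suits every stain: Iba1 falls by five years, whereas GFAP can rise, though not in every lab. Cresyl violet (Nissl) also fades, so it can confirm that neurons are present but cannot prove they are lost.

The NeuN contrast is established for 50-μm free-floating cryosections of prefrontal cortex stored in 10% neutral-buffered formalin and stained as above. In other settings, NeuN can fade within months. Do not assume that the contrast holds for other regions, paraffin sections or fluorescence, or that ab177487 is safe between one and five years.

For cortex fixed for about a year, keep ab177487 if you already use it. For five to twenty years, start with ab104224.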